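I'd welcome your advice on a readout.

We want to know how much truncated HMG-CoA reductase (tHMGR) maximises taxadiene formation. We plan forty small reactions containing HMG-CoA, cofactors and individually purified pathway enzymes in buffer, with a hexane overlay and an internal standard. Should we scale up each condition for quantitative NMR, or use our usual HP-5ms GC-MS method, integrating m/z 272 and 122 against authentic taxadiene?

**Reply**

Judging a booster by one chromatographic peak is risky when it can also increase a second compound in that window. In Nicotiana benthamiana leaves, HMGR, and above all tHMGR, raises a native metabolite that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. There, people need booster-only plants and the extra ions 218, 203, 175 and 147 to recognise a false gain.

That requires the plant's own metabolism to make the compound. Your tubes hold purified enzymes, with no leaf material to supply it. Scaling up for NMR would consume protein for little benefit. Use the usual GC-MS method, keep within the calibration range, and plot the normalised areas against tHMGR concentration.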